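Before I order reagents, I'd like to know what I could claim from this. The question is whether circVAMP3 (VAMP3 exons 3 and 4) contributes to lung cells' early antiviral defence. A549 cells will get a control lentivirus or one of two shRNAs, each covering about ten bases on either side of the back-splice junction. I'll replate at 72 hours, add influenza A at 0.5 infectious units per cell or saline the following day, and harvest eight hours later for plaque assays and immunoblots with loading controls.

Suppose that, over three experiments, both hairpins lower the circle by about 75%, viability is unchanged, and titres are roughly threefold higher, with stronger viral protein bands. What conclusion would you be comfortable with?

The first consideration is whether the hairpins also silence linear VAMP3, which contains both exons and encodes a trafficking protein. The back-splice joins the end of exon 4 to the start of exon 3, an arrangement absent from the messenger RNA. Each guide therefore has only about ten contiguous matching bases there, well short of the pairing needed for efficient Argonaute cleavage. Seed-mediated repression remains possible, but is generally weak in coding sequence and unlikely to produce a threefold titre change. Checking the guides against the normal exon junctions before ordering, and measuring linear VAMP3 in the harvested samples, would confirm this cheaply.

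A second possibility is a shared off-target effect, since junction hairpins necessarily overlap. Shifting a guide by even a base or two changes its seed, so agreement between them is useful evidence, though less independent than agreement between unrelated sequences. The control lentivirus accounts for transduction itself, and unchanged viability argues against general toxicity. Eight hours covers roughly one replication cycle, and the stronger viral protein bands corroborate the plaque counts.

The reasonable conclusion is that endogenous circVAMP3 restricts early influenza A replication in A549 cells, with about 75% depletion allowing roughly threefold more infectious output. In that sense it contributes to these cells' early antiviral defence, and the design is suitable to order. The result would not identify the step affected, or show whether the circle acts through interferon signalling or directly on viral components.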